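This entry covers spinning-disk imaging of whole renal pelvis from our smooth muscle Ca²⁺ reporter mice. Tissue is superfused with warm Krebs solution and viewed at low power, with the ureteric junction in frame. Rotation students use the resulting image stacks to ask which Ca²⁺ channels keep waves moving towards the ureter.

1. Always compare nicardipine, isradipine, T-type-selective TTA-A2 and time-matched vehicle. Expect the two dihydropyridines to disagree at 1 µM, with nicardipine sparing frequency and propagation and isradipine abolishing visible waves.
2. Raise each drug tenfold at a time from 1 nM to 10 µM to expose potency differences. Equilibrate for ten minutes, then image for five.
3. On space-time maps, calculate 100 × wave distance / the recording's longest distance. Include incomplete waves, which are common, and compare mouse averages. Check wall movement, which can outlast the signal.
4. Infer L-type support when both dihydropyridines act below 1 µM. Label an isradipine-only effect "isradipine-sensitive", because it could reflect block of the less sensitive Cav1.3, T-type channels, or both. A TTA-A2 response supports T-type involvement without deciding among these.
5. Never equate resistance with L-type independence. Even losing the 60 mM KCl response is insufficient, because depolarisation enhances block.
6. State that these explanations are untested. Checking them takes cell-specific deletion or drug-insensitive channel mutants.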